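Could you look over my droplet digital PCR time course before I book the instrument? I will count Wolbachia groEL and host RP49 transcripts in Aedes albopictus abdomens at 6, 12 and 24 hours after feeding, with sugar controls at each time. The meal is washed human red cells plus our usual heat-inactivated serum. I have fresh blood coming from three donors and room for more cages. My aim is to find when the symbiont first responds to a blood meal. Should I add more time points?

Spend the spare cages on unheated serum first. Heating removes activities that would otherwise persist in the midgut, and it can abolish the early Wolbachia transcript rise. Droplet counting would then give you a precise time course that misses the onset you want.

Divide each donor's serum in two. Treat one part at 56°C for 30 minutes and keep the other fresh, checking complement activity with a hemolysis assay. Mix each 1:1 with the same washed cells and feed them alongside sugar. Begin with four pools of five abdomens per diet and time, adjusting for pilot variance.

Divide groEL copies by RP49 copies, after checking that RP49 is stable across diets. At each time, compare all three diets pairwise with confidence intervals. Read the onset from unheated versus sugar, and the effect of heating from unheated versus heated. Heated versus sugar describes only your usual recipe. Measure Wolbachia DNA too, to see whether bacterial numbers change.

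Evidence so far covers only six hours, so your later samples will show whether the gap persists.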